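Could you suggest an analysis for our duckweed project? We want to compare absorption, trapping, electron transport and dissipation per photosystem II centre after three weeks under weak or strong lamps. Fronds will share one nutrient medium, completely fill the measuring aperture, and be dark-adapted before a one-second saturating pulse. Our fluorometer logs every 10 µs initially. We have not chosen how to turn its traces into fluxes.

Most people would worry about frond size, but filling the aperture keeps the measured area constant.

The conversion needs more thought, because the usual equations hold a property constant across groups that may differ in it. Any real difference then gets charged to whatever is being estimated. Dengue prevalence inferred from blood counts can run high, probably for this reason: the methods assume that cases and non-cases each look the same everywhere, and read local peculiarities as extra disease.

The standard JIP-test assumes zero excitation sharing under both your lamps. Sharing flattens the early rise, so the better-connected culture would seem to handle less energy per centre than it does. Growth light appears able to create or reverse differences this way in orchids. I would suspect it in duckweed, without assuming a direction.

Read F50, F100 and F300 at those microsecond times, FJ at 2 ms, and the maximum Fm. With VJ = (FJ−F50)/(Fm−F50), standard trapping is TR = 4(F300−F50)/(FJ−F50), absorption is TR/(1−F50/Fm), transport is TR(1−VJ), and dissipation is absorption minus trapping.

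Next find W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and the curvature C = (WE−W)/[VJ×W×(1−WE)]. Multiply each trace's fluxes by its own 1 + C. Compare C between lamps, then test both sets of fluxes, presenting the corrected ones as model estimates.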